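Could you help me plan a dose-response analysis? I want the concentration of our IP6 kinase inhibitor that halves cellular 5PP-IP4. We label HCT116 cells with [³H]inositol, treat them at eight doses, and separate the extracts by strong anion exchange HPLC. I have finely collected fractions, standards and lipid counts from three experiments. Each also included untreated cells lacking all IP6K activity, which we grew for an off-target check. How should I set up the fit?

Most people would find the dose that halves the whole peak. However, although that peak can be largely IP6K-dependent in untreated cells, an unidentified remnant survives complete IP6K loss, so you would understate potency.

First, integrate it separately from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which rises after IP6K loss and could mask inhibition. Normalize to lipid counts. Within each experiment, calculate (treated − knockout)/(untreated wild type − knockout), and fit for the dose giving 0.5. This assumes a constant remnant. Evidence comes from one cell line, so use your own knockout's floor.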